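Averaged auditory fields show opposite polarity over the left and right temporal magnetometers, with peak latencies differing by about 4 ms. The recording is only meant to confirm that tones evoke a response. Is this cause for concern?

No, that is what a normal auditory response looks like.

The currents in the two auditory cortices point in roughly the same direction, and the magnetic field curls around each one. Because the sensors face the head from opposite sides, field leaving the head at a left temporal sensor typically corresponds to field entering it at the matching right sensor. You should also see the polarity reverse between anterior and posterior sensors on each side.

A 4 ms latency difference is ordinary too. With tones in one ear, the opposite hemisphere usually leads by around 10 ms at the M100, and differences of a few milliseconds are common with binaural tones. The peak is also broad enough that noise or the choice of sensor can shift it that much.

To document the response, I'd save:

- A butterfly plot from about 100 ms before to 300 ms after tone onset, with the trial count, showing a deflection well above baseline at roughly 80 to 130 ms in adults.
- A field map at that peak, showing a dipolar pattern over each temporal region.

If you want a single summary trace, use the root mean square across magnetometers, since averaging their signed values would cancel much of the response. You don't need source modelling or another recording for this purpose.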